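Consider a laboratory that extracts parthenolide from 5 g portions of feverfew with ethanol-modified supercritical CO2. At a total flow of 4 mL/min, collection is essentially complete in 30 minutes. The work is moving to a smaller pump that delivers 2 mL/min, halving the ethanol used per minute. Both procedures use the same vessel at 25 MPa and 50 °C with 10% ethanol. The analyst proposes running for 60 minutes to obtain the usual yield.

Extra time can fail to restore yield when a change weakens the fluid, as a lower modifier percentage may. The extraction can then level off at a lower amount. Reports differ, with some weaker conditions nearly catching up, so such a change calls for checking each condition's own curve and plateau.

Here, however, pressure, temperature and ethanol percentage are unchanged. The feverfew meets the same fluid, delivered more slowly, and there is no reason to expect a different plateau. The ordinary calculation applies.

Match the solvent-to-feed ratio, F = flow × time / plant mass. The original procedure supplies 4 × 30 / 5 = 24 mL/g. The smaller pump therefore needs 24 × 5 / 2 = 60 minutes. If solubility limits extraction, equal solvent volumes should carry about equal amounts of product. If diffusion out of the particles limits it, the longer contact helps, and the run may finish somewhat sooner.

The analyst should adopt the 60-minute run and confirm recovery with the usual control sample.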